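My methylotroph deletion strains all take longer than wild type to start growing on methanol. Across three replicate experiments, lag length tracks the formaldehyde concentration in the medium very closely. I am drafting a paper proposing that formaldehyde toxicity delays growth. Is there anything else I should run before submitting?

Yes, measure internal formaldehyde and survival. Strains that simply lose carbon can also lag and release severalfold more formaldehyde, so even a tight correlation leaves toxicity unproven. Inoculate every strain, including wild type, at about OD600 0.2. Throughout the lag, at two- to three-hour intervals, plate for colonies and run Purpald assays on well-drained, bead-beaten pellets from 5 mL. Divide the amount recovered by the harvested cells' total volume. Propose toxicity only where that concentration exceeds wild type's as viability falls, and describe the link as correlative.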